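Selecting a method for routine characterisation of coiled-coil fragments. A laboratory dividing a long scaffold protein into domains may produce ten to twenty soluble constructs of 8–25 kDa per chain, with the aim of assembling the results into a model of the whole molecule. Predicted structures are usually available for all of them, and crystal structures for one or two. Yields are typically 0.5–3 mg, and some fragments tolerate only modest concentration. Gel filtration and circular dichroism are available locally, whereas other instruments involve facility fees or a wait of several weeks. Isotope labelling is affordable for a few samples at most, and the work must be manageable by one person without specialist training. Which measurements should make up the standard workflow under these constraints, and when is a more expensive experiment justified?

The standard workflow should combine local gel filtration and circular dichroism (CD) with one batched, mail-in small-angle X-ray scattering (SAXS) session.

Gel filtration establishes homogeneity, although it overestimates the mass of rods. CD spectra and melts at 0.1 to 0.2 mg/mL establish helicity and stability. SAXS then tests each prediction against length, thickness and approximate mass, without labelling. About 0.5 mg covers a series at 1, 2 and 4 mg/mL, with dialysate blanks. Include crystallised fragments even when prediction and mass agree, since chains can fold back in solution. Suspect this if a dimer is unexpectedly thick and spans about half the expected 0.15 nm per residue. Overlapping fragments help connect the models.

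SEC-MALS is justified when stoichiometry remains ambiguous, and analytical ultracentrifugation when fragments dissociate or must stay dilute. Crosslinking can test chain orientation, which SAXS rarely resolves. Crystallography and labelled NMR are best reserved for junctions or binding sites where atomic detail would change the overall model.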